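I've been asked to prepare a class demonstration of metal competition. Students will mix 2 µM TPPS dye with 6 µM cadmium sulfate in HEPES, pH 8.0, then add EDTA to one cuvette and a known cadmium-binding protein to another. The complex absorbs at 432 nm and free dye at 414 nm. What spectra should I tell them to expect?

I am asking one indicator to behave identically in two different surroundings. Yet a sample can react with more of a procedure than intended, and shrink its output. I remember that stained tissue gives poor peptide yields if processed for mass spectrometry before washing, probably because residual eosin joins in the chemistry.

My equivalent of eosin is the protein, which I can hardly wash out. EDTA should give a clean shift, while the protein may give little or none, and the class would decide that it doesn't bind cadmium.

The particular trouble is that proteins stick to metal-free TPPS and red-shift it. With only 18 nm between the bands, released dye can pass for the complex. I'll suppress the sticking with 0.1% SDS in both cuvettes, added after the complex forms, and use about 0.05 mg/mL protein. I should then see 414 nm rise as 432 nm falls, but I'll rehearse it in case this protein is sensitive to detergent.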